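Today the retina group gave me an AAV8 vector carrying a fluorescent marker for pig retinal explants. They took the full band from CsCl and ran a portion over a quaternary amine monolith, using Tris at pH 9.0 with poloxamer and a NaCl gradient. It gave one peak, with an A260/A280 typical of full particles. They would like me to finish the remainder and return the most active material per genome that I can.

There is no magnesium in their buffers, so that lone peak tells me little about uniformity. Some full AAV8 particles have the acidic VP1-unique region on the outside. They share the density and genome of the rest, which makes them invisible to CsCl and the absorbance ratio. Under these conditions they also sit mostly beneath the main peak, where shaving the tail cannot reach them.

I need 10 mM MgCl₂ to draw them out as a later peak, and I cannot count on the usual 2 mM. I will put it in 20 mM Tris-HCl, pH 9.0, with 1% sucrose and 0.001% poloxamer 188, leaving it out only from the feed diluent. Then I will ramp to roughly 250 mM NaCl, keep the late material apart, and neutralize straight away.

I should not label that material deamidated, since VP1 exposure is the larger difference. An antibody against that region, used on intact particles, will check this. The case for weaker transduction is tentative, so I will ask for explant comparisons at several equal genome doses.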